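A protein with two neighbouring phosphates can lose one and still bind the same antibody. When a drug turns the double form into the single, a blot may therefore barely change, and responsive cells appear resistant.

Immunologists meet something similar when depleting dendritic cells from inflamed mouse lungs. Conventional cells disappear while inflammatory ones increase, leaving the overall count level. In both cases, a steady total conceals a large change in one of its parts.

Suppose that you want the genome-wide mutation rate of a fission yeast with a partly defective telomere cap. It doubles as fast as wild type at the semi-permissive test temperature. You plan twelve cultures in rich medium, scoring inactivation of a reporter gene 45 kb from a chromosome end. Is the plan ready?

The only reassurance about that reporter is a population average, and averages mute whatever happens to a few members. Nothing needs to cancel here, since healthy cells can simply swamp those with eroded chromosome ends. Yet those few could supply most mutations, inflating your supposedly genome-wide rate.

Normal growth does not show that erosion stays near the telomere. In one budding yeast capping mutant, mutation-prone single-stranded DNA extends over 70 kb in some cells, quadrupling rates at 50 kb, with no effect by about 90 kb. For fission yeast this is only a suspicion, so test it first. Place the same reporter near 30, 50 and 70 kb and far inside the chromosome, and compare each with wild type. If the excess fades inward, base your estimate on the interior site.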